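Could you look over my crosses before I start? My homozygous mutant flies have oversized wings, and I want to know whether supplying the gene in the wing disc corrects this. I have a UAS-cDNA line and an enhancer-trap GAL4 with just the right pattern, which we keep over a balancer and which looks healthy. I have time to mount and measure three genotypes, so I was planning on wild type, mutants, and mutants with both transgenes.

Replace your plain mutants with mutants carrying one copy of the driver. An enhancer trap can disrupt the gene it sits in, and a lost copy that healthy flies tolerate may change wing size in your mutant. If it enlarges the wings it will hide rescue, and if it shrinks them it will imitate rescue.

1. Look up the insertion site and find out whether homozygotes die. If the host gene matters to wings, treat the driver as a second mutation.
2. Raise wild type (W), homozygous mutants with one driver copy (D), and homozygous mutants with one driver copy and one UAS copy (R). Give D and R the same driver chromosome and any reporter.
3. Using mean wing areas, report D − R with its confidence interval. The fraction rescued is (D − R)/(D − W).

Partial recovery might only undo harm from the driver, so add plain mutants when time allows to measure that harm. UAS-only mutants will test for leaky expression. Finally, confirm with an independent wing driver, after checking where else it is active.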